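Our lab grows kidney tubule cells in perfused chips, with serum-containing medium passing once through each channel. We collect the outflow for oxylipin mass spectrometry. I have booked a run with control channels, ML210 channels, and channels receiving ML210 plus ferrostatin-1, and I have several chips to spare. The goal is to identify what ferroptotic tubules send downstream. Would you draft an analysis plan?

Use the spare chips for two more conditions. One is cells receiving only ferrostatin-1, which can reduce ordinary prostaglandin synthesis and make a continuing ML210 response look rescued. The other is an unseeded channel. Living cells remove oxylipins from medium, so killing them can raise outflow concentrations without any release.

First, perfuse all five conditions together in independent runs, matching serum lot, flow rate and collection window. Record cell numbers and death for each seeded channel.

Second, compare ferrostatin-only outflow with control outflow. Evidence for basal suppression comes from mouse fibroblasts, so this tells you whether it matters in tubule cells. If it is negligible, you can interpret rescue as usual.

Third, and most importantly, calculate A = ML210/control and B = combined treatment/ferrostatin-only. Test their difference as the interaction in a two-way ANOVA on log concentrations, using one value per channel and accounting for run. When B is close to one and clearly below A, the drug blocks the rise beyond its basal effect. When B resembles A, dependence is unresolved, even if combined treatment matches control. Report absolute concentrations and confidence intervals, and check that perfusion has not diluted ferrostatin-only samples below the quantification limit.

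Fourth, list a lipid as released only when ML210 outflow exceeds both control and unseeded outflow. Exceeding control alone may mean lost uptake.

Fifth, repeat with a different inducer and with FSP1-overexpressing cells, comparing those cells with their own uninduced channels. Keep measuring the lipid, since PTGS2 transcripts cannot show what leaves the chip. Neither rescue separates peroxidation from death, so neither shows that cells must die.

Finally, test other death pathways with TNF-free triggers before calling the profile specific to ferroptosis. If you add macrophages downstream, retain the ferrostatin-only channel, because that condition can increase their stimulated IL-6 secretion.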